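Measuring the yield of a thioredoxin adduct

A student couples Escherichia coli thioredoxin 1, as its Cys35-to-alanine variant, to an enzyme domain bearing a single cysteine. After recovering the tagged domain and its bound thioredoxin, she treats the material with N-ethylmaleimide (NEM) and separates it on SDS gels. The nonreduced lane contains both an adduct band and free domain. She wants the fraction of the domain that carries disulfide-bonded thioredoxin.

Before quantifying a mixed disulfide, consider whether anything in the complex could break it during sample preparation. With an intact two-cysteine active site, the second, resolving cysteine may be sheltered from NEM and then attack the neighboring bond as the protein unfolds. A gel of such a complex gives only a minimum.

In this preparation, the resolving residue, Cys35, has already been replaced. Thioredoxin's remaining cysteine and the domain's only cysteine are both occupied in the bond. The adduct contains no thiol that could undo it, and the ordinary measurement is appropriate.

Block with 20 mM NEM for 10 minutes at room temperature. Divide the sample equally, add nonreducing SDS buffer to one half and SDS buffer with excess reductant to the other, and heat at 95°C for 5 minutes. Measure the domain's monomer band within the linear range of the stain, then calculate:

Linked fraction = 1 − (nonreduced monomer intensity ÷ reduced monomer intensity).

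The student can report this as the adduct fraction, subject to normal densitometry error.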